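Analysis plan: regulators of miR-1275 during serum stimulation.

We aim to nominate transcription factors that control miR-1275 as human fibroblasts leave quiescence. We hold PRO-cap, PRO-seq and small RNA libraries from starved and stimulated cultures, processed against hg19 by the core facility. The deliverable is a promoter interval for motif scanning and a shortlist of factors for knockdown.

Motif scanning will wait until we know which promoter supplies the RNA. Although annotated on chromosome 6, miR-1275 also matches a transcript from the ribosomal DNA (rDNA) spacer promoter. Because hg19 omits most rDNA, scanning upstream of the annotation could nominate factors for the wrong locus.

1. We will search T2T-CHM13 using the mature sequence and list all candidate sources.
2. We will realign raw reads with multimappers retained and rDNA filters off. Counting will use one complete rDNA unit of about 45 kilobases, the annotated locus and housekeeping controls. The rDNA count pools many copies and will be labelled accordingly.
3. We will compare strand-specific PRO-cap starts and PRO-seq 3′ ends, assigning reads by bases beyond the shared sequence.
4. Since nascent signal cannot identify the mature RNA's source, we will delete the annotated hairpin and measure mature miR-1275 in sequence-confirmed clones and parental cells.

Loss of the RNA will justify scanning the chromosome 6 promoter. Persistence will keep other candidates open. Published evidence on this RNA's origin conflicts, so the measurement in our fibroblasts will decide.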